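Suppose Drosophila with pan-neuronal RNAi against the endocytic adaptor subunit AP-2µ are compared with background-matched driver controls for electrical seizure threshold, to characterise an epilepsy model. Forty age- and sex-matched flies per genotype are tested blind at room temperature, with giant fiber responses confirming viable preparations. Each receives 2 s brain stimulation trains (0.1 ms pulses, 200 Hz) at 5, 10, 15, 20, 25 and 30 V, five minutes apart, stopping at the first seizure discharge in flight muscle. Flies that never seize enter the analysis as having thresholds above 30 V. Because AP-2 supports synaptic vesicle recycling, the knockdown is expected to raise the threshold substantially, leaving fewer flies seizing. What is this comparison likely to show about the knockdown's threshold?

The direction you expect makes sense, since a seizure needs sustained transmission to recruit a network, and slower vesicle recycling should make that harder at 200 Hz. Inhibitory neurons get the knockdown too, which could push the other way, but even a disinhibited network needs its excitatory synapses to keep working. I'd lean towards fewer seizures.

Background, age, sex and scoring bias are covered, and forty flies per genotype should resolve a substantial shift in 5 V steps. What I'm less comfortable with is calling a non-seizer's threshold above 30 V. All we'd know is that it didn't seize at 30 V after five weaker trains. Both genotypes get the same sequence, but you've knocked down something that helps synapses recover from stimulation, so equal treatment needn't leave them in equal condition.

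Logic takes us only as far as that suspicion, and five minutes might well have been enough. It has taken actual recordings to learn that low steps can apparently guard a fly against later seizures across rests that long, and that endocytic knockdowns can be affected more than their controls. Begin at a strong voltage and the two may seize about equally often. That isn't widely replicated, and depleted vesicles are just one suggested explanation.

So you'll probably see fewer knockdown flies seizing, as you expect, yet their starting threshold could be unchanged. I'd split each genotype at random, giving half your full ladder and half only 20, 25 and 30 V, and make the fraction seizing the main outcome. Twenty per group will reveal only a large effect of schedule. If skipping the low steps brings the knockdown's seizures back, you'll know that the above-30 V scores were misleading.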